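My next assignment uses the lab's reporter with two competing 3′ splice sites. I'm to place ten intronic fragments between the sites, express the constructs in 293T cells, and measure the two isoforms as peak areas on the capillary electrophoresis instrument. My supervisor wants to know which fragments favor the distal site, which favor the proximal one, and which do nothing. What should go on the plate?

Most people would start with one scrambled insert and subtract its value from everything. But control inserts disagree in 293T 3′ reporters, and those without any known motif can deviate in either direction. One scramble could give me the wrong sign for a fragment, however precisely I measure the peaks.

Instead I'll make seven unrelated fillers of the fragments' length, screened against exonic enhancers, exonic silencers and conserved intronic motifs. Everything gets transfected together in triplicate and scored as distal / (distal + proximal). A filler comes out only if it has a motif and moves as that motif predicts, and I'll record why. Other oddities stay in.

I'll t test each fragment against the fillers' mean at p < 0.01, then see whether it stands clear of their scatter, since a filler can reach significance too. Apparent suppressors also face the filler with the highest distal use, which may eliminate weak ones.

Better accuracy from this approach is unproven, but I'll see how much my zero wanders. All seven fillers go on the plate.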